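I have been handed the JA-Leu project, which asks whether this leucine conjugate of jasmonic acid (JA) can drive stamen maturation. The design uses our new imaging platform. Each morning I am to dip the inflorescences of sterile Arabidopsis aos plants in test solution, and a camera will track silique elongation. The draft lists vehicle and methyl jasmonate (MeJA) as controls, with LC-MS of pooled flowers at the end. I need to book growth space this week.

What would I conclude if the camera saw no elongation? With this design, nothing. The true hormone, JA-Ile, barely rescues as a spray, and I cannot assume dipping or a higher dose fixes that. Even free JA is a poor substitute for volatile MeJA. Conjugates probably struggle to reach anthers inside closed buds, though that is an inference from thin evidence. My LC-MS will not settle it, because whole flowers can hold normal JA-Ile levels and remain sterile.

So I will book a pilot first. At least six plants per group get two weeks of daily dips in 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile, with the MeJA plants housed apart. If MeJA fails, I troubleshoot. If only JA-Ile fails, as I expect, I try placing solution inside buds or move to COI1–JAZ binding with several JAZ proteins. Neither is a proven fix.

Only when JA-Ile rescues reproducibly will I run JA-Leu, by exactly the same route and beside all three controls.

I also need aos gh3.10 jar1 plants, since plain aos could turn JA released from JA-Leu into JA-Ile. The triple mutant should make none detectably. I will confirm that by LC-MS, setting background with extraction blanks and untreated aos.

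From the images I will report both responding plants and siliques per plant, discounting lone siliques that never recur.

If both conjugates fail, I write "inconclusive." If JA-Ile works and JA-Leu does not, JA-Leu is either less active or less well delivered. Rescue confined to aos makes me suspect conversion to JA-Ile. Rescue of the triple mutant is probably independent of JA-Ile, but another metabolite could be responsible, since even MeJA can give that line a little seed.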